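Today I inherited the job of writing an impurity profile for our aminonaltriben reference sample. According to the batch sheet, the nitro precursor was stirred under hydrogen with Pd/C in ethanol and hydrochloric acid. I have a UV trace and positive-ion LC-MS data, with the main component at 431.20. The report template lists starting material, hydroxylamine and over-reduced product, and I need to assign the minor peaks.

The template considers only too little or too much reduction, but I also need to consider the acid. Nitronaltrindole can give a monochlorinated amine when hydrogenated in HCl, probably through substitution on its electron-rich phenol ring. My compound shares that ring. The evidence covers just one substrate, so I have a reason to look, with no basis for predicting an amount.

Exchanging hydrogen for chlorine adds 33.96, which puts my candidate at 465.16. I will extract that ion and check for a partner two units higher, about one-third as strong, with the same elution profile. Both should normally separate from the main peak. I will stay in positive mode, since a chloride adduct could imitate the pair in negative mode.

Then I can assign the template's entries at +30, +16 and +2 relative to the amine. Nothing gets labeled over-reduced without the matching mass.

If I find the chlorinated compound, I will report it separately and request purification. I will also recommend making the replacement lot from free base with acetic acid instead of HCl.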